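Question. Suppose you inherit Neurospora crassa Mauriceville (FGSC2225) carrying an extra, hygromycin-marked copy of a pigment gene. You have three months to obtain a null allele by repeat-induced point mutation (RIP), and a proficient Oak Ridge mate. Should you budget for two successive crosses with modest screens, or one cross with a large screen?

Model answer. The single cross assumes that a standard stock is sound in a function it wasn't chosen for. When a stock has a built-in defect, every replicate shares it. Thus extra vials cannot help when a fly driver line's own insertion makes the desired genotype lethal.

Here the carrier nucleus must perform RIP before nuclear fusion. If it cannot, even a large screen may yield only pigmented colonies.

Mauriceville is largely RIP-deficient, probably owing to mutant rid, gaining about 5 mutations per cycle against about 135. A proficient mate does not rescue it, so its duplication will probably escape. Budget for two crosses. From the first, select progeny with the duplication and functional rid. Cross these again, confirm RIP in a small sample, and screen for the null.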